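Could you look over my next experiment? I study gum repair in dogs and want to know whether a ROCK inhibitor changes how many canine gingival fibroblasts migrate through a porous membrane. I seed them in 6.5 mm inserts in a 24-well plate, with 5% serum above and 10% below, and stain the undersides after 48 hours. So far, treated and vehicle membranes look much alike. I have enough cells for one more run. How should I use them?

Use them for a run in which you also count the lower wells. Over two days with serum on top, cells can cross and then fall off. Your inhibitor acts on the cytoskeleton, so it could increase that loss while the membranes stay alike. Evidence for this comes from a few carcinoma lines, so measure it in your fibroblasts.

Keep serum matched between groups and harvest separate wells at 24, 48, and 72 hours. Lift each insert gently and stain it as before. Pellet the lower medium and count viable floaters. Fix the floor with 70% ethanol, rinse gently twice with PBS, and count about eight random fields at 100×.

Multiply each mean field count by surface area divided by field area, using 0.33 cm² for the membrane and 1.9 cm² for the floor. Report underside cells (U), floor plus floating cells (D), and estimated crossing (U + D).

Steady U with higher D means more cells accumulated beyond the membrane. Before crediting migration, check viability, repeat with a nonlethal, division-blocking dose of mitomycin C, and test wound closure.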